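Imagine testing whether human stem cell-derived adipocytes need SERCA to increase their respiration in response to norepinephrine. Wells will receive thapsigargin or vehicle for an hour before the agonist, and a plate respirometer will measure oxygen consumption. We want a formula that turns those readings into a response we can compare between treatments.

Let resting respiration be R, the drug's shift D, and the peak P. The usual response is P − (R + D), so positive D imitates inhibition even with P unchanged. Thapsigargin does this in primary UCP1-knockout mouse brown adipocytes. For human cells, D needs measuring.

Therefore, record R, inject the drug mid-run, and calculate both P − R and P − (R + D). If D is zero, use either. P itself could hide offsetting gains and losses, so if D is positive and P holds, report both and test SERCA2 knockdown and calcium chelation before deciding.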